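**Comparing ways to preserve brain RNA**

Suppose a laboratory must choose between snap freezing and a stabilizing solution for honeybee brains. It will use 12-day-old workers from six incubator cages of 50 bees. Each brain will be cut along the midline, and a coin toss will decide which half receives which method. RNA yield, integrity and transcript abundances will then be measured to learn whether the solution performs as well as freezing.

Brain comparisons in caged honeybees usually need more than age matching. Workers separate into nurse-like and forager-like states by their eighth adult day, even in a dark incubator, and about ten times as many brain genes differ by state as by gut microbiota treatment. When treatments go to different bees, an uneven mix can distort the result. One then samples randomly across many cages, compares cuticular hydrocarbons with those of hive nurses and foragers and, if states are mixed, tries classifying and balancing bees on a small scale.

Here, however, both methods are applied to the same brain. A forager-like bee contributes one half to each, as does a nurse-like bee, so state is identical across methods. The coin toss also guards against a consistent difference between left and right. Hydrocarbon profiling would have no imbalance to uncover.

Use the ordinary paired analysis. Process the two halves together, calculate the differences in yield and integrity within each bee, and include bee identity as a blocking factor in the expression model. Choose the preservation method from those results.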